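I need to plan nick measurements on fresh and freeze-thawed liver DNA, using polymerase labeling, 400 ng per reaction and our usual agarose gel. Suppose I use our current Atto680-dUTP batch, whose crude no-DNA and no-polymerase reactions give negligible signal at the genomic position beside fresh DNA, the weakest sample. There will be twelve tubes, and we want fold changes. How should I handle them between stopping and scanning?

Sensitivity is the usual concern with this dye, but 400 ng is within its 100–500 ng range. I also notice that I'll be identifying product by where it runs, which overcounts it whenever something else detectable runs there. Gasdermin D blots can overstate the pore-forming fragment because another fragment is almost the same size.

In nick labeling, the intruders are fluorescent impurities from the dUTP stock, which can accompany genomic DNA and compress fold changes unless removed on a P30 column. But they would light up the unpurified controls, and with this batch, on this gel, those are negligible even against my faintest sample.

So I'll add loading buffer and load the stopped reactions directly. Then I'll scan, calculate dye per microgram in the usual way, and express the freeze-thawed samples relative to the fresh ones.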